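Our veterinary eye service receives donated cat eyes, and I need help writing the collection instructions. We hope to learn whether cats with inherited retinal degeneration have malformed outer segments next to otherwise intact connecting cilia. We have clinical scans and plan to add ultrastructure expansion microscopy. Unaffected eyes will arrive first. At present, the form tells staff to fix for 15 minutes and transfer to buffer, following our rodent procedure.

Use those unaffected eyes to settle fixation, because your current form could manufacture the very defect you are seeking. Briefly fixed dog retina shows severely damaged outer segments beside normal-looking cilia after expansion.

The candidate instruction should read: "Remove the cornea, lens and vitreous. Place the eyecup in 4% paraformaldehyde for 3 hours, then move it into 2% for 24 hours." In dogs, this keeps rods and cones in better shape with no evident penalty in expansion or ciliary protein localization. Its suitability for cats needs checking, so fix the fellow eye for 15 minutes.

Take unfrozen punches from equivalent locations, anchor and embed them together, and give all gels an hour and a half in SDS buffer at 95°C. Look for ruptures and bulges with rhodopsin and cone arrestin, referring to unexpanded sections. Also confirm that gel diameters increase about fourfold and that centrin and CEP290 patterns agree between eyes. Once healthy outer segments survive reliably, specify that same schedule for every affected and control donor.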